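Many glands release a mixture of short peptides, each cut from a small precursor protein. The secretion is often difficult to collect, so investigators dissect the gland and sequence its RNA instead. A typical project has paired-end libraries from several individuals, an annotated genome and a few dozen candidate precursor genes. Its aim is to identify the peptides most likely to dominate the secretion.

Candidates should be ranked by read depth over the coding sequence (CDS). Ordinary transcripts per million (TPM) includes reads from the entire transcript, and some peptide genes have most of theirs in a long 3′ untranslated region (UTR). A barely produced peptide can therefore appear near the top. Dividing by transcript length merely averages the deep and shallow regions together.

Make spliced alignments to the genome and verify each CDS against them. Share multimapping reads fractionally and group indistinguishable paralogues. Then calculate, counting overlapping mates once:

Depth = aligned bases from start to stop codon ÷ CDS length.

CDS-based TPM = 1,000,000 × depth ÷ summed depths of all coding genes.

Order genes by their mean across replicates. Inspect coverage for the leaders and for genes that move sharply, confirming that reads cover the mature peptide. Where UTR reads explain a disagreement with ordinary TPM, prefer the CDS order.

This correction rests on few examples and is unsuitable for 3′-tag libraries. It also misses differences in translation, processing and stability, so check against mass spectrometry of the secretion where possible.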